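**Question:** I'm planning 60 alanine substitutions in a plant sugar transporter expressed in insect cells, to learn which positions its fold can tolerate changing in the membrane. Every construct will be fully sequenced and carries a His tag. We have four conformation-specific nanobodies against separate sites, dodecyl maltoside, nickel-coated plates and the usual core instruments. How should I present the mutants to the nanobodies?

**Best answer:** Stray mutations are the standard worry with a library like this, but full sequencing takes care of them.

The consequential choice is whether to take the protein out of the setting you want to understand. Extraction and capture may alter which surfaces are exposed, or retain an unrepresentative share of the molecules. The number of variants that look damaged can then depend on the preparation as well as on the variants.

Your supplies invite you to dissolve the membranes and catch the transporter on nickel. With a membrane glycoprotein, the related method of lectin capture from lysates can pass many mutants that look misfolded in cells. The cause is unknown, and your protein and capture chemistry differ, so this is only a suspicion. If it applies, plates would exaggerate your transporter's tolerance.

Don't rest a tolerance claim on binding in lysates without confirming it on membrane-associated protein. I would stain fixed, permeabilized cells for flow cytometry, first checking that each nanobody recognizes wild type after fixation. Titrate into the linear range, aiming for signal above five times background. Subtract mock, express binding relative to wild type, and exclude mutants whose tag signal is below about 40%. Flag possible misfolding when all four nanobodies drop below 50%.

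If you also want the convenience of plates, run the same mutants both ways under that rule, especially plate passes at buried or conserved positions. That comparison should show whether any part of your transporter looks sound only after extraction.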